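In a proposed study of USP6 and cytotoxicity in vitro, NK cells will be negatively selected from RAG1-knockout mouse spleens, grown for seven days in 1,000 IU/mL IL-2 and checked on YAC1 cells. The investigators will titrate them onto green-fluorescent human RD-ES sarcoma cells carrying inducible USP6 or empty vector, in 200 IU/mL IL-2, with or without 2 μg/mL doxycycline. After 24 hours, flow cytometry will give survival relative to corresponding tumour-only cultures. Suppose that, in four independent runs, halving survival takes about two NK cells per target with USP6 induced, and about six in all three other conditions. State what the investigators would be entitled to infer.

The final number represents live green cells recovered from a co-culture, divided by those recovered without NK cells. Targets could go missing because USP6 or doxycycline itself slows growth or kills them, but the corresponding tumour-only cultures account for that baseline loss. Doxycycline could also act on the NK cells, yet the empty-vector cultures need six effectors per target with or without it, leaving little room for such an effect.

Living targets could also escape counting by remaining attached or losing fluorescence. To mimic a threefold shift in the titration, that loss would have to be substantial, depend on NK dose and occur preferentially with USP6 induced. A general change in adhesion or brightness would appear in the matched denominator too, so this is an unlikely explanation.

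The effectors are murine and the targets human, so some signals will not cross, notably mouse interferon gamma acting on the human receptor. Nevertheless, RAG1-knockout mice have functional NK cells, and after IL-2 activation these can kill human targets. The YAC1 check tests their competence, and the species mismatch is common to all four conditions. It limits extrapolation without undermining the comparison.

The investigators could infer that inducing USP6 makes RD-ES cells more susceptible to IL-2-activated mouse NK cells in this 24-hour assay, with about one third as many effectors needed to halve survival. The mechanism, and whether the same holds for human NK cells or tumours in vivo, would need separate experiments.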